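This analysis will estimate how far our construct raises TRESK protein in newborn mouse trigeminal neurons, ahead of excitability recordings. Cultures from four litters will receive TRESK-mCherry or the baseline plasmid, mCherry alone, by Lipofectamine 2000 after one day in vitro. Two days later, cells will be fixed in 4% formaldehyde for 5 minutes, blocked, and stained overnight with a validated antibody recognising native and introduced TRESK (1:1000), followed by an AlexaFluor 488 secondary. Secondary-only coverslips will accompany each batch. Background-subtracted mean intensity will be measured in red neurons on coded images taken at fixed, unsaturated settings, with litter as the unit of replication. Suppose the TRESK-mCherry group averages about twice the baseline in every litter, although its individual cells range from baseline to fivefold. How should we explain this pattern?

The straightforward reading is that the construct roughly doubles TRESK immunoreactivity in transfected neurons, with the amount added varying from cell to cell. Lipofection delivers very different numbers of plasmids to individual nuclei, and native TRESK also varies among trigeminal neurons. A cell with little native channel and modest plasmid expression can therefore fall within the control range, while a strongly expressing cell reaches fivefold.

This reading could be undone if transfection or mCherry lowered native TRESK in the controls, making an ordinary level look raised. To produce the whole difference, however, the treatment would have to halve native protein within two days in the controls while sparing the TRESK-mCherry cells. Both groups receive the same reagent, take up plasmid, express mCherry and are selected by red fluorescence, so any such effect should be largely shared. The transfected control is also the relevant baseline for the recordings, where the question is what adding TRESK does beyond transfection itself.

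The straightforward reading therefore holds. We will report the ratio for each litter and the mean ratio with its confidence interval across the four litters, displaying individual cells to show the spread. The result will be described as an approximately twofold average increase in total TRESK protein, estimated by immunofluorescence relative to mCherry controls, with the cell-to-cell variation expected of transient transfection.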